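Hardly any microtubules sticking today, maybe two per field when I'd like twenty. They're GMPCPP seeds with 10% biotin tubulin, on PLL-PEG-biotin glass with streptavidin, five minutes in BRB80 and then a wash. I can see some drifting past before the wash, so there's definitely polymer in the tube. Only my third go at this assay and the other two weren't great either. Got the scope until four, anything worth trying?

My best bet is too little working streptavidin or biotin on the glass, though the seeds may also just be too dilute. Seeing a few drift past doesn't mean there are enough to give twenty per field.

Make two chambers with a fresh streptavidin aliquot, at 0.1 to 0.5 mg/mL for five minutes. Rinse with at least ten chamber volumes of BRB80, since leftover streptavidin coats the seeds and stops them binding. Give one your usual seeds and the other five to ten times more, wait ten to fifteen minutes, and watch the surface before washing.

- If both are well covered, it was the streptavidin, the rinse or the short incubation, so keep the new routine.
- If seeds rarely arrive but stay when they touch, you just need more. If the stock is thin, pellet it warm, around 100,000 g for five to ten minutes, and resuspend in less volume.
- If they touch and leave, the biotin link is failing. Try a labmate's proven seeds on your glass and yours on theirs to see which side is at fault.
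- If they stick until the wash, flow more slowly and keep air out of the channel.

Keep seeds and buffers at room temperature, and dilute just before use, because even GMPCPP seeds fall apart on ice.

With three poor runs, I'd suspect the coating if extra seeds don't help. PLL-PEG-biotin needs clean, charged glass, so plasma clean for a few minutes and immediately apply it at 0.1 mg/mL in 10 mM HEPES, pH 7.4, for thirty minutes. You can start that now while you run the other chambers.

If time gets short, use clean glass without PEG, ideally silanized. Adsorb anti-tubulin antibody at about 20 to 50 µg/mL for five minutes, block with casein (or 1% Pluronic F-127 on silanized glass), and add seeds. That bypasses biotin and could still get you movies before four.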